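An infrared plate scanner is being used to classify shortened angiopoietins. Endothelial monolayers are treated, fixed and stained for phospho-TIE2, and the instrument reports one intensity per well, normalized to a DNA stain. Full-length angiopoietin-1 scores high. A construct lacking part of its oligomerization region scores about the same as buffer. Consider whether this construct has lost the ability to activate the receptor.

**1. Each well yields just one intensity. Why does that matter for this construct?**

A poorly oligomerized ligand may activate only junctional specks, which whole-well averaging obscures just as lysis would.

**2. What should be measured instead?**

Co-stain confluent cells for microscopy. Outline junctions without viewing the phospho channel, subtract backgrounds, and divide phospho-TIE2 by total TIE2 there, separating activation from recruitment.

**3. What settles the classification?**

A reproducible rise over buffer in at least three independent experiments means active. "Inactive under these conditions" requires negative imaging with working controls.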